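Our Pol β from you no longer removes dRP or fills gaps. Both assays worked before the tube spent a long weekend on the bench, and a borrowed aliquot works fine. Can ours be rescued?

Probably not, so I'd replace it. Losing both activities while a borrowed aliquot works points to denaturation or proteolysis during the warm weekend, and neither is usefully reversible.

If you want one last check, spin the tube and test the supernatant at ten times your usual amount with fresh 1 mM DTT, beside the borrowed enzyme. Even if some activity remains, I wouldn't trust it for quantitative work.

Request a new tube, quoting the lot number, and use the borrowed enzyme meanwhile. When it arrives, divide it into small aliquots and store them as the datasheet directs, so that one forgotten tube costs you little.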